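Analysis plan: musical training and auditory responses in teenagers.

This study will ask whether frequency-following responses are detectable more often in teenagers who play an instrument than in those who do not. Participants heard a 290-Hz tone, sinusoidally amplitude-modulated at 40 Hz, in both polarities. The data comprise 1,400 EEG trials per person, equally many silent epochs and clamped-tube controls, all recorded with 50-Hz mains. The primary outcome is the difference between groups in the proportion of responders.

A responder will be anyone with a significant peak at 290 Hz, the carrier, or 330 Hz, the upper sideband. The lower sideband, 250 Hz, is excluded as a mains harmonic. Normal listeners sometimes have a detectable response only at a sideband. A carrier-only definition could therefore lower both proportions and distort their difference if such listeners are unevenly distributed.

Spectra will come from an unpadded 500-ms window of the difference between polarity averages. Power at each target will be divided by mean power in 20 adjacent bins, omitting mains harmonics and other response frequencies. Either ratio exceeding 4.05, the F(2, 40) cutoff at 0.025, will establish responder status in both groups.

Before comparing groups, we will apply this complete rule to the silent epochs and examine the clamped controls for leakage.

We will then report the difference in proportions with its confidence interval. Because the prevalence of sideband-only responses is poorly established, we will list their number in each group. Non-detections will prompt a review of noise and retained trials and will not be interpreted as impairment.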